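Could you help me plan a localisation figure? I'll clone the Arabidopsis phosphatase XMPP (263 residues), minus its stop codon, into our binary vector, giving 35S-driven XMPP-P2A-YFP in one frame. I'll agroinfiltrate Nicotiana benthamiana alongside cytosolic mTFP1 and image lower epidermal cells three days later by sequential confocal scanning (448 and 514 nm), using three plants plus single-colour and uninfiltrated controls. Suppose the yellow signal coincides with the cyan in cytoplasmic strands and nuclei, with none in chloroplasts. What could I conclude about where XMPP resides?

The image reports where YFP goes, so the first question is whether YFP remains attached to XMPP. P2A is a ribosomal skipping peptide that works in plants. During translation, the bond between its final glycine and proline fails to form, giving two separate proteins despite the single reading frame. One is XMPP carrying most of the P2A peptide, and the other is YFP with an N-terminal proline.

Skipping is incomplete, so some full-length fusion may be made. That fusion would have to supply most of the fluorescence for the image to be informative, whereas separated YFP will probably dominate. At about 27 kDa, free YFP spreads through the cytosol, diffuses through nuclear pores and stays out of chloroplasts. It would therefore coincide with mTFP1 whether XMPP were cytosolic, plastidic or peroxisomal. Sequential scanning and single-colour controls address bleed-through, but cannot reveal this separation.

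Replacing P2A leaves a smaller risk that leaf proteases will release YFP from a true fusion. Traces would matter little, but a substantial free fraction would produce the same misleading pattern. An anti-GFP immunoblot that recognises YFP can distinguish the roughly 57 kDa fusion from the 27 kDa fluorophore, preferably using leaves without mTFP1.

The proposed result would show that the construct is translated, but would not establish where XMPP resides. Rebuild it as XMPP-YFP with a short glycine-serine linker and no P2A, ideally alongside YFP-XMPP, since either tag position can mask a targeting signal. If the fusions are predominantly intact and still coincide with mTFP1, that would support a cytosolic location. Nuclear signal would not by itself imply targeting, because a fusion of this size can still enter passively.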